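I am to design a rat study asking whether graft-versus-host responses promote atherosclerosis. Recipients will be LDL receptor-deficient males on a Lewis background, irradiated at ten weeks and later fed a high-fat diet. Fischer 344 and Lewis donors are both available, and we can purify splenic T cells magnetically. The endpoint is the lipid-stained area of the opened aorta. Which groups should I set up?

My first thought is Fischer grafts against Lewis grafts. But that alters compatibility by substituting an entire living system, one that also helps to produce my endpoint. Transferred cells keep their own inherited behaviour, so the contrast would mix what they are like anywhere with how they react to a foreign host.

Here the substituted system is the blood, including the monocytes that become foam cells. Mice give reason for caution. In B6.Ldlr−/− recipients, grafts from resistant BALB/b donors can leave smaller plaques than syngeneic grafts, although BALB/b T cells make plaques grow. Donor background is the probable cause, and other laboratories' findings are mixed. I don't know how these rat strains rank. If Fischer cells are less atherogenic I could miss real harm, and if they are more so I could blame alloreactivity unfairly.

So the central comparison will be Fischer marrow plus Fischer T cells against the same marrow alone. I can't assume that mouse doses carry over, so a pilot must show that rat marrow alone provokes little disease, and find a T-cell dose that leaves weight and survival comparable. Lewis marrow with and without Lewis T cells will run concurrently, as a check that extra T cells need a mismatch to affect plaque. I will inspect the two marrow-only groups for a donor effect, calculate the T-cell increment separately for each donor, and test whether the Fischer increment is larger.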